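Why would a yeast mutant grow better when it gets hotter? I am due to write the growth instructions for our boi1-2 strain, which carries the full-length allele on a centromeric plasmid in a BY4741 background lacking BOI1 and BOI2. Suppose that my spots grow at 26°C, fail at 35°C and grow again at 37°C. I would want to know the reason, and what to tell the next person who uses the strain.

That pattern is how this allele behaves, so I wouldn't assume that I had swapped the plates. Like boi1-1 and boi1-3, it has a defect at 35°C that is largely relieved at 37°C. The reason is still unsettled.

One plausible account involves PI(4,5)P2. The substitutions W794R and F799S, found among these alleles, sit next to the PH domain's predicted pocket for that lipid. Extra Mss4, the kinase that makes it, partly rescues all three alleles at 35°C. Perhaps the mutant proteins bind weakly, and a rise in the lipid at 37°C makes up the difference. But rescue doesn't demonstrate either step, and at 35°C extra Mss4 helps W794R alone without helping F799S alone. A stronger general stress response could also account for the recovery.

The instructions come out the same under either account. I'll write that the strain should be maintained at 26°C and restricted at 35°C, and that growth at 37°C doesn't mean it has lost its phenotype. Any new construct is to be spotted beside wild type at 26, 30, 35 and 37°C and read after two days.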